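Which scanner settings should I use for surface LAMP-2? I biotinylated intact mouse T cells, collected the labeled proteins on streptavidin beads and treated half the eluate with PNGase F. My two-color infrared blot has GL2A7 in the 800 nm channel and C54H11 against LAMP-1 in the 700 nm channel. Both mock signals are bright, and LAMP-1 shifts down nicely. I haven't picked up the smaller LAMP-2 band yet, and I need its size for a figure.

Most people would raise the scan intensity or load more eluate, but neither is likely to help. A blank lane is the default expectation when GL2A7 meets PNGase F-treated mouse LAMP-2. Digestion appears to spoil its binding site, and fluorescence needs bound antibody just as chemiluminescence does.

Change the primary to one validated on deglycosylated mouse LAMP-2. Try a cytoplasmic tail antibody, making sure it covers your isoform. If it is a rabbit antibody, use a separate membrane from C54H11, because the two products run close together. Load the mock beside the digest and look around 40-50 kDa.

Your controls already point toward a recognition problem. Assuming the mock had the same heating and incubation, its signal argues against handling losses. Shifted LAMP-1 shows that the enzyme was active and the lane transferred.

Not every lab sees this, and documentation is slim, so let that new blot be your check. A band in the very digest that GL2A7 missed confirms the explanation and gives you your size.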